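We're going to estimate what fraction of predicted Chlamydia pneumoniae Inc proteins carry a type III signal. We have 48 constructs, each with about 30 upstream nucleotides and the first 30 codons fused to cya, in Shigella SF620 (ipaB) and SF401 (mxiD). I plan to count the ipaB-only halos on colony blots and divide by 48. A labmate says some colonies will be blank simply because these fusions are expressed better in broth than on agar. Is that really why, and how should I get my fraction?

That explanation is possible, but it isn't settled. Broth may favor expression or secretion, or the liquid assay may just be more sensitive. What is known is that most Inc fusions of this kind with no halo are secreted in liquid. Expect halo counting to miss over a third of your positives. The remedy works whichever explanation is right.

1. Grow colonies overnight against PVDF and probe for Cya. Accept halos seen only in ipaB as positives.

2. Grow every halo-negative fusion to exponential phase in liquid, in both strains. This step matters most to your fraction, so include even the unpromising candidates.

3. Separate cells from medium, concentrate the supernatant 25-fold relative to the pellet, and immunoblot both for Cya.

4. Reprobe for each construct. The cAMP receptor protein (CRP) must stay in the pellet to exclude lysis, and IpaD must appear in the ipaB supernatant to confirm secretion. If expression or either control fails, or mxiD also releases the fusion, leave it unresolved and repeat it.

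5. Weigh the supernatant band against the amount expressed. Count a clear share released only by ipaB as positive. Record "no signal detected" for an empty supernatant or a mere trace of a very abundant fusion.

6. Rerun weak cases beside a known substrate and a similarly expressed cytosolic fusion. Score ipaB-only release clearly above the cytosolic control as positive. Otherwise score it negative, unless the known substrate also fails, which calls for a repeat. If you lack these controls, judge the band against its own pellet.

Once the repeats are resolved, add the liquid positives to the halo positives and divide by 48. Report that as the fraction of your candidates with an amino-terminal signal recognized by Shigella.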